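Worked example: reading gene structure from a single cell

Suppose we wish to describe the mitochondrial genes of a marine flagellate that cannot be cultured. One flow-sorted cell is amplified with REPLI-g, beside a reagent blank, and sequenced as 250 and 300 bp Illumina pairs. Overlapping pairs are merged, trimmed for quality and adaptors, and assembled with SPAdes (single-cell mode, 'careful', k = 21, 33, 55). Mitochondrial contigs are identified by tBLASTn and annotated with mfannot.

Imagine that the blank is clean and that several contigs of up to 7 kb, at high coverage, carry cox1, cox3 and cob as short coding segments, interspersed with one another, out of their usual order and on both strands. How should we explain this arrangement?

Either the DNA is organised this way, or the method has rearranged it. The second possibility deserves thought, because REPLI-g amplifies unevenly and makes occasional chimeras, often inversions, and an assembler can join the wrong sequences across repeats. The clean blank argues against reagent contamination but says nothing about joins.

Consider what such errors would have to do. Intact cox1, cox3 and cob are each roughly 0.8–1.6 kb long. Amplification chimeras arise, very roughly, once in ten or more kilobases, and mostly at different positions in different molecules. Most reads crossing any point in an intact gene would therefore carry the correct sequence. An early chimera can become abundant, but that would explain an isolated junction. Here, false junctions would have to outnumber the true sequence repeatedly in three genes, even though a cell usually provides multiple copies of its mitochondrial DNA.

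Assembly is no better an explanation. Uneven amplification mainly causes gaps and contig ends where coverage is poor, whereas these segments lie within well-covered contigs. Misjoins occur chiefly at repeats, and these coding sequences ordinarily contain few that could confuse a 55-base k-mer. Merged pairs also span several hundred bases, so a boundary between a coding segment and its flank can be seen within single reads. An occasional long-range join could be wrong without making the genes whole again.

There is also a biological precedent. Diplonemids encode mitochondrial genes as separate modules, whose transcripts are joined into complete messages. Ordinary cis-spliced introns would not account for our pattern, since their exons remain in order on one strand.

The best explanation is that this flagellate's mitochondrial genes really are fragmented and scrambled. The pieces are probably transcribed separately and joined by trans-splicing, although that mechanism is an inference until RNA is examined.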